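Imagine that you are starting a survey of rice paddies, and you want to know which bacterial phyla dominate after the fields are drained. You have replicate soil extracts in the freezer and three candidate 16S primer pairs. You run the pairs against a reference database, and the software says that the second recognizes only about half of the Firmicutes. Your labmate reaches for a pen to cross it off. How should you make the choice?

Hold the pen, because that pair could give you too many Firmicutes. The software counted database entries, but your tube holds a competition. A taxon's read share is its starting share times its fold amplification, divided by the sum of those products for everyone. Beat the average and you gain, mismatches or not. Perhaps your rivals match worse, or your local lineages differ from the database.

So measure it. Sequence the same replicated extracts with all three pairs under your survey conditions. On those extracts, run qPCR with standard curves for total bacteria, Firmicutes and the other dominant groups. Divide group copies by total copies, then divide read share by that fraction. Look on both sides of one, allowing for replicate scatter, because one inflated group pushes the others down. Choose on that agreement, together with richness at equal depth, reproducibility and few organelle reads.

Score the primers by plain mismatch counts as well as weighted scores. Plain counts may predict reads better, though the evidence is thin, so see which fits yours. Mismatches near the 3′ end can still cause real losses. And since qPCR uses primers too, take serious disagreements to a mock community.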